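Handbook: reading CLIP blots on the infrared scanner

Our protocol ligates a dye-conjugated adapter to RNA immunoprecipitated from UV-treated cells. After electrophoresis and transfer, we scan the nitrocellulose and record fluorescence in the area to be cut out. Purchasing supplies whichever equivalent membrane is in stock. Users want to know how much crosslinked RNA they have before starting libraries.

1. Run an equal, unirradiated sample alongside yours on every membrane product. Nitrocellulose can retain non-crosslinked RNA, and products with less contaminating RNA may retain more.
2. Divide unirradiated by irradiated fluorescence in the excision area, using unsaturated, background-subtracted values. This estimates the UV-independent share. Expect roughly a tenth, though evidence is sparse.
3. Above about a fifth, try another product, because a drop implicates the membrane.
4. Compare libraries from both before rejecting either, because input-normalized enrichment usually changes little. Without input normalization, that reassurance may not apply.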